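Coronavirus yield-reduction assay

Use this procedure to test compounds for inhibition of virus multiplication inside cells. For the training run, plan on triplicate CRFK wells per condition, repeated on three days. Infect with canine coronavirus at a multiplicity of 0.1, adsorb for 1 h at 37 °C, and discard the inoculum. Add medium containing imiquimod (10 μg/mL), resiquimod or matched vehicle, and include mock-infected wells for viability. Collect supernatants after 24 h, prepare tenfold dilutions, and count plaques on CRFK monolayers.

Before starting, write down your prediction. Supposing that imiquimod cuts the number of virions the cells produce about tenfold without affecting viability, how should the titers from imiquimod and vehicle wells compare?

A plaque count measures infectious virus in the supernatant, so I need to check whether anything separates that from what the cells produced.

My first thought is that imiquimod travels with the sample onto the assay monolayers, where it might suppress plaques and exaggerate the effect. It starts at 10 μg/mL, about 40 μM. With a rough yield of 100,000 to 10 million plaque-forming units per mL, however, I would be counting at dilutions of around a thousandfold or more. That leaves about 40 nM or less, before any further dilution by the overlay. A compound giving tenfold inhibition at 40 μM is very unlikely to matter there, and any induced interferon is diluted equally.

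I also notice that the inoculum is discarded without a wash, so leftover virus could set a floor under the titers. For roughly 200,000 cells, the input is 20,000 infectious units, and a few percent left behind amounts to several hundred to a thousand, some of which will decay at 37 °C. To hide the reduction, that would have to approach the treated yield, which should be tens of thousands or more in these permissive cells. It is too small to change the comparison much.

I predict that imiquimod wells will have titers about tenfold lower than vehicle wells, a drop of about one log, or 90%. Similar plaque counts should appear one tenfold dilution earlier in the imiquimod series, while mock-infected wells show unchanged viability.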